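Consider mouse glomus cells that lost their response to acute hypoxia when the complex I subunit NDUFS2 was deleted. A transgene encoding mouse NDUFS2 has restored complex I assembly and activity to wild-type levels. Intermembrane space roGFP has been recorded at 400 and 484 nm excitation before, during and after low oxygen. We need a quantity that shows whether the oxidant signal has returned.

Each background-subtracted intensity equals probe abundance multiplied by a brightness that depends on oxidation. Dividing cancels abundance, giving R = F400/F484. Oxidation raises the numerator and lowers the denominator, so ΔR = R(hypoxia) − R(baseline) is positive when hypoxia oxidizes the probe.

This quantity could mislead if a foreign enzyme, such as matrix-facing NDI1, generated the signal elsewhere, and matrix recordings would then be needed. Here the transgene rebuilds native complex I, introducing no new source. The existing recordings therefore suffice. A reversible, positive ΔR comparable to wild type shows that the signal has returned.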